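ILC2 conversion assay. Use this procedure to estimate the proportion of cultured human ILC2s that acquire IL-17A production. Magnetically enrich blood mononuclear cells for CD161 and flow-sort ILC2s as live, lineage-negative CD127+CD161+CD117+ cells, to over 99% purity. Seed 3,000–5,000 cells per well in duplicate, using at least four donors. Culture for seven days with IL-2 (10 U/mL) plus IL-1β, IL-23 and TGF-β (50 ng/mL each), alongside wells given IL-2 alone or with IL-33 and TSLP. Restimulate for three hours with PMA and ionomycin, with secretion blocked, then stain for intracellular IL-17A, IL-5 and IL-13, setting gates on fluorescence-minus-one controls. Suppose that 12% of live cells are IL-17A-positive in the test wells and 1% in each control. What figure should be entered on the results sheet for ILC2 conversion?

The figure depends on whether the starting cells were ILC2s. A few stray precursors could expand during the week, although from under 1% they would need more than a tenfold growth advantage to reach 12%. The larger difficulty is the gate itself, which omits CRTH2. In human blood, lineage-negative CD127+CD161+CD117+ cells include both CD117+ ILC2s and CRTH2-negative ILC precursors, with the precursors forming a substantial fraction, often the majority. The 99% purity only shows that you recovered this mixture cleanly.

Those precursors can proliferate and become IL-17A-producing ILC3-like cells under these cytokines, so they could plausibly supply the whole signal. Neither control excludes this, because both lack the stimuli that drive that differentiation. Coexpression of IL-5 or IL-13 would be suggestive, but precursors can acquire those too.

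Enter "not determinable" for ILC2 conversion. Record separately that 12% of live cells cultured from the CD117+ ILC gate were IL-17A-positive, against 1% in controls, but do not report either 12% or the 11-point difference as conversion. Repeat with CRTH2+ cells, ideally split by CD117, and culture the CRTH2-negative CD117+ fraction alongside. Single-cell cultures of index-sorted ILC2s would give the fraction of starting cells able to convert.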